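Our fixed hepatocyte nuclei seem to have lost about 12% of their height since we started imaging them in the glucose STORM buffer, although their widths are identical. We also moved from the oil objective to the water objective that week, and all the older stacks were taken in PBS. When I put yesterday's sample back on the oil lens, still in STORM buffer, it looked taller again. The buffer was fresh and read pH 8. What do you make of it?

Your nuclei almost certainly haven't shrunk. The oil objective was exaggerating their height, and the water objective is giving you something close to the true value.

When an oil lens focuses into an aqueous sample, the focal plane moves less than the stage does, so stacks look stretched in z while widths are unaffected. The ratio of refractive indices, 1.33/1.52, is about 0.88, which matches your 12%. Yesterday's sample looking taller again on oil, in the same buffer, points to the lens too. Glucose at 10% changes the index by only about 1%.

To put the two datasets together, I would do this:

1. Set the water objective's correction collar for your coverslip thickness, since a wrong setting blurs the top and bottom edges.
2. Image the same five to ten nuclei with both objectives, using the same z step and edge criterion. Use water first to save cleaning off oil.
3. Multiply the old oil heights and volumes by the measured water-to-oil height ratio. Expect about 0.88, although high NA lenses can need a stronger correction. Check that the software hasn't already applied one.

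There is no need to change the buffer or repeat the experiments. Stay with the water lens for height measurements, and keep each treated and control comparison on one objective.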